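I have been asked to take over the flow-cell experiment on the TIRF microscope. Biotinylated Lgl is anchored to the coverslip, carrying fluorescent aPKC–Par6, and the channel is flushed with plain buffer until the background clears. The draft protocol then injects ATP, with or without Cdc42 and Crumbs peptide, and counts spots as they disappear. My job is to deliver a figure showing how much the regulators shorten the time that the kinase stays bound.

That flush is effectively a bead wash. I should expect mostly empty nucleotide pockets, whereas the stalled kinase in a cell probably retains ADP. If the regulators act by speeding ADP's exit, injecting ATP now would skip their step. Most spots would vanish within minutes in both channels, and a faster camera would only record the wrong step more precisely.

So I need to refill the pockets first. I will flow in 10 µM ADP with 10 mM MgCl2, set the stage to 16 °C, and try a 15-minute wait. I will keep ADP in the injection too, since another plain rinse might undo the loading. Then I will deliver 1.4 µM Cdc42 Q61L, 100 µM GTPγS, 100 µM peptide and 100 µM ATP together, and compare the initial spot loss with ATP alone, correcting for bleaching.

I am not measuring occupancy directly, and my loading time is a guess. My first run will therefore be ATP alone in loaded and unloaded channels. If the loaded one still drops abruptly, I will increase the wait or the ADP.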